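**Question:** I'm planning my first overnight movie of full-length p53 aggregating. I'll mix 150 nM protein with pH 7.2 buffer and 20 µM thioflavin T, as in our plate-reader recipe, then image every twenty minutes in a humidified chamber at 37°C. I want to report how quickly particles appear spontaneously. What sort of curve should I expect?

**Best answer:** You want a spontaneous rate, but your detection reagent will be touching the molecules as they react. Something added to make an event observable can also discourage it. People hunting protein partners meet this when they preserve HMG CoA reductase with a proteasome inhibitor: they recover more enzyme, yet can get less of one real partner, for reasons still unproven.

Your helpful additive is the dye, and the vulnerable event is p53 joining p53. Expect an artificially low curve, which would make the protein seem more stable than it is. As little as 10 µM inhibits aggregation of dilute p53, perhaps by binding assembly intermediates, and there is no established correction factor.

Drop to 1 µM, where single aggregates are visible without significant inhibition. Aim for just enough dye to detect them. If they look faint, average about 50 frames of 50 ms and bandpass filter the image before you consider adding more.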